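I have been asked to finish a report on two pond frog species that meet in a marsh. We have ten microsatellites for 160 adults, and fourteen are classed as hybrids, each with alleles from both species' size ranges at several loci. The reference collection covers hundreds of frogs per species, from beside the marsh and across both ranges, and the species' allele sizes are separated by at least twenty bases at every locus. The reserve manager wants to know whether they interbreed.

Microsatellite alleles are scored by length, and recurrent mutation can give two species the same lengths. When a small panel contains such shared alleles, pure animals can resemble hybrids often enough to suggest interbreeding where there is none. With that kind of panel, I would hold back until the calls had exceeded simulated error and survived other checks.

Here, though, the size ranges are well separated at all ten loci, in large reference samples from both near and far. These markers are demonstrably diagnostic. Chance sharing cannot plausibly give a pure frog the other species' alleles at several loci, so I have no reason to delay the report for SNPs.

I'll finish the usual NewHybrids analysis, check convergence and genotype quality, and report fourteen hybrids among 160 adults, about 9%, with a binomial confidence interval. I'll include the class probabilities, since ten loci can still confuse F2s with backcrosses and can miss distant backcrosses. I can tell the manager that the two species do interbreed.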